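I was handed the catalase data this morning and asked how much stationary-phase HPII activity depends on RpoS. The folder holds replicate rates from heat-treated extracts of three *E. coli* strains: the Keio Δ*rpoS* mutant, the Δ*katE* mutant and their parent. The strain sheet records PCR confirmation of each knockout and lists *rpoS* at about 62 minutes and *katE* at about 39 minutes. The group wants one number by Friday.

A quick ratio of mutant to parent would count background peroxide breakdown as HPII, so I will use Δ*katE* as my baseline.

Could the deletion itself have broken the target? That happens when a library knockout reaches into an adjacent gene or promoter, as Keio Δ*yqhC* reaches into *yqhD*. Low activity then says nothing about regulation. For neighboring genes, I would map the missing interval from the construction primers and rebuild any deletion that intruded.

These genes, however, are about 23 minutes apart, roughly a million base pairs. The other catalase gene, *katG*, is also far from *rpoS*. The deletion cannot reach either, so I have no reason to rebuild it.

I will normalize the rates to protein, average the independent cultures, and calculate (parent − Δ*rpoS*) / (parent − Δ*katE*). That assumes equal background across strains, which is reasonable because heating inactivates the other catalase. On Friday I will give the fraction and its uncertainty as the share of HPII activity requiring RpoS under these conditions.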